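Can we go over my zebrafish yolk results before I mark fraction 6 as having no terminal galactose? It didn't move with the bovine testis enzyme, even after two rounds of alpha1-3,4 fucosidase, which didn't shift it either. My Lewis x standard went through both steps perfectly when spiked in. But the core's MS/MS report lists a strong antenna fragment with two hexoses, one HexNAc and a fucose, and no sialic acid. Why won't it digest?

Don't mark it negative. My best bet is a Lewis x antenna capped with an extra beta1-4 galactose, a known zebrafish motif that fits your fragment. This Galβ1-4Gal cap resists the testis enzyme despite its linkage and also blocks the fucosidase, so neither step can start. Your spike shows that the enzymes work, but it lacks that cap.

Try Streptococcus pneumoniae beta1-4 galactosidase first, using about 10 pmol of glycan overnight at 37 °C in the supplier's buffer. It isn't certain to cleave the cap, so test it on a known Galβ1-4Gal glycan before trusting a negative. Follow with fucosidase and then galactosidase again, checking by HPLC after each step. Losing a hexose, then fucose, then another hexose per antenna would support the assignment. Heat-inactivate between steps so that the order is interpretable.

The next possibility is an alpha-linked galactose cap, since the fragment doesn't establish linkage, so treat a parallel aliquot with coffee bean alpha-galactosidase. Less likely, the fragment is misleading, since fucose can migrate in protonated ions and the second hexose could be a core mannose. Ask the core whether the total composition supports extra galactose, and whether the fragment's fucose placement holds in sodiated or permethylated material.

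If neither enzyme works, remove fucose chemically with about 48% hydrofluoric acid on ice for one to two days, done by a lab equipped for HF, and retry the galactosidases. The cap may still resist, in which case you need comparison with authentic standards, or methylation analysis and NMR. For now, record fraction 6 as resistant to bovine testis galactosidase, with terminal galactose unresolved.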